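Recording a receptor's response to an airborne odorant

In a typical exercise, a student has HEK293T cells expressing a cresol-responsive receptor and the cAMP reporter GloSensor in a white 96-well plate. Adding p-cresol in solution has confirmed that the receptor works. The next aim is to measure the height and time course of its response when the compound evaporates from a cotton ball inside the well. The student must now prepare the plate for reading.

The key choice is how much medium to leave. Use 50 µL, a depth of about 1.6 mm, and match it across the plate. Diffusion alone would favor draining the wells, but a 20 µL layer should be expected to give a peak roughly three times smaller. Why this happens is unsettled, with substrate loss, drying and osmotic stress all plausible.

Incubate the cells in CO2-independent medium containing 4% GloSensor reagent for two hours at 37 °C. With 50 µL in place, lodge a 7 mm cotton ball above the liquid and allow 20 minutes in the reader. Wet the cotton with 150 µL of 100 µM aqueous odorant, then measure at five-second intervals for one hour. The response at each time is the stimulated signal minus the unstimulated signal at equal volume.

This starting point rests on limited evidence, and humidified chambers, very brief exposures or other reporters need their own volume series. Include parallel wells given forskolin directly, at one final concentration. If their response also shrinks in shallow medium, suspect the cells or reporter rather than vapor delivery.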